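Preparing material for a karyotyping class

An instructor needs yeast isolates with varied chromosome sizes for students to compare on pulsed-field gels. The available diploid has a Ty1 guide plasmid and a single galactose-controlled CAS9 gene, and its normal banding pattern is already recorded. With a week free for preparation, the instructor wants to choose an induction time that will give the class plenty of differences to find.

Induce for two to four hours, transfer to glucose, and remove the guide plasmid. A week of induction would kill nearly everything for little gain, since brief and prolonged exposure both leave roughly three alterations per isolate, apart from aneuploidy. Only about half are structural. Long exposure mainly recovers cells that have lost CAS9, probably through the same burst of cutting that reshaped their chromosomes, so such isolates remain useful teaching material. Because these yields are not established across strains, run a trial gel beside the parent before class.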